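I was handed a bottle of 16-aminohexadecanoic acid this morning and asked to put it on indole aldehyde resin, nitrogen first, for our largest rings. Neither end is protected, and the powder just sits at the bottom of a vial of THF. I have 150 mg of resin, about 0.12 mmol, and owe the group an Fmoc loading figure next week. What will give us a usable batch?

I need a solution first. Glacial acetic acid will protonate the amine, but reductive amination still works with excess amino acid, so I can skip making an ester. I'll dissolve 20 equivalents in 7.5 mL and add that to the resin in 5 mL of anhydrous methanol.

Water removal is my big decision. Acid makes me reach for trimethyl orthoformate, yet 3 Å sieves should load about three times as much. That ratio isn't firmly established for every chain, so I'll check it later on two small portions.

I'll include 5 g of sieve beads, shake horizontally for 18 hours at 37 °C, and decant the resin, rinsing the sieves with the same liquid. Only then will I add 30 equivalents of NaBH3CN in 2.5 mL of dry methanol for 18 hours at room temperature. Hydrogen and possible HCN mean a vented tube, the hood and cyanide waste.

After washing out dust with methanol, drying and Fmoc protection, I'll assay with piperidine in a 1 cm cell. My loading in mmol/g will be A301 × mL × dilution / (7.8 × mg).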